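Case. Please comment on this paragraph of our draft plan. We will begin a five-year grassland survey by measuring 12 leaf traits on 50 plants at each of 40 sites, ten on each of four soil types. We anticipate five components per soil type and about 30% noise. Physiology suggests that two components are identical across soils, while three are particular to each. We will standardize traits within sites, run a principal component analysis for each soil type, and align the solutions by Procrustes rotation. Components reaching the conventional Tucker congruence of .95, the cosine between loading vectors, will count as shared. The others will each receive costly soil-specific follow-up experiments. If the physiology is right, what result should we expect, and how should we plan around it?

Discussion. The tempting prediction is that two components pass and three fail on each soil. I need to check whether real sharing would actually look different from no sharing under this analysis.

Noise could depress congruence, but 500 plants per soil for 12 traits should recover the five-dimensional space reasonably well at 30% noise, unless a component is very weak. Differences in site means could create spurious components, but standardizing within sites removes those. Neither seems the main difficulty.

Recovering the space, though, is different from recovering its physiological axes. Principal components are chosen by variance, so each can blend shared and soil-specific processes. Would Procrustes undo that? It rotates one solution to fit another as a whole, with no reward for isolating two perfect matches. Indeed, I could rotate all the aligned solutions together, leaving the overall fit unchanged while altering the individual congruences. If the target axes are blends, the aligned axes stay blends.

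Suppose an axis draws two fifths of its squared loadings from the shared processes, which match perfectly, and the rest from specific processes, which rotation matches at perhaps .5. Its congruence is then about .7, even without noise. Reaching .95 would require it to be about 90% shared. That could happen if the shared components had variances well separated from the rest, but the physiology promises nothing of the kind. Rotation might also manufacture matches, though reaching .95 across four soils by chance seems much less likely.

I therefore expect, with fair confidence, fewer than two components to pass, and quite possibly none, even if the physiology is exactly right. We could end up funding twenty soil-specific follow-ups where twelve were warranted, all aimed at mixtures.

I would replace the congruence rule with a joint model that explicitly fits common and soil-specific components, choosing the number in common by prediction at held-out sites. Before fieldwork, I would confirm that it distinguishes simulated surveys with two shared components from surveys with none. The follow-up money should be allocated from that model.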